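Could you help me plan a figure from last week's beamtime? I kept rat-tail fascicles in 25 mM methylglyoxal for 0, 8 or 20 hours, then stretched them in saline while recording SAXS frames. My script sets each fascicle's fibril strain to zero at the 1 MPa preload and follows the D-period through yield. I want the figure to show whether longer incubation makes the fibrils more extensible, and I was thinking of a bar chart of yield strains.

Your script zeroes each fascicle after incubation, and that much methylglyoxal may shorten the preload period by 1–2 nm. Untreated fibrils extend only slightly more before yielding, so taller bars could simply mean shorter starts.

Plot preload D against incubation time first. If it shifts appreciably, make stress against absolute D your main panel. Compare starting D and yield D separately, with confidence intervals, and give stiffness as the maximum fibril stress–D slope in MPa/nm. Move percentage strain to a supporting panel. Only a higher yield D shows that fibrils reach a longer period.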